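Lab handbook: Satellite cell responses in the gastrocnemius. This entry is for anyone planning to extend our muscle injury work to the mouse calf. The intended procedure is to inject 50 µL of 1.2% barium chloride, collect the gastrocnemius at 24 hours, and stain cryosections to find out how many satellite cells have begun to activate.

1. Test the volume before the main experiment. In young adult mouse tibialis anterior, 50 µL depletes detectable satellite cells at 18 hours far more than 10 µL, which roughly halves them. The gastrocnemius needs its own check.
2. Prepare three groups: 50 µL, 10 µL and uninjured. Use 1.2% barium chloride in sterile demineralised water for both injections.
3. Collect at 24 hours. A later collection can mislead, because proliferation and good regeneration can conceal an early loss.
4. Section at several levels and mark damaged and spared regions, since a small injection may cover this large muscle poorly.
5. Count Pax7-positive cells per fibre within the damage. Including spared tissue would unfairly favour 10 µL.
6. Compare both injections with uninjured muscle, because both may be depleted. This reveals a loss without telling you what caused it. Record absolute counts with any activation percentages.
7. If the injections give matching counts, choose the more uniform injury. If 50 µL leaves fewer cells, adopt 10 µL provided it damages enough muscle, and work on needle placement first if it does not.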